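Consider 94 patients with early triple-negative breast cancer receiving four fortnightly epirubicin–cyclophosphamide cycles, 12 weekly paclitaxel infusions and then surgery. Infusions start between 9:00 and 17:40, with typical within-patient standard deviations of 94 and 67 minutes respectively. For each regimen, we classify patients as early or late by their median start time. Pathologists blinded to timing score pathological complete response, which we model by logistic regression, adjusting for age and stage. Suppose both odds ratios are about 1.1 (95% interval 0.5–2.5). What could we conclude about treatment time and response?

If I imagine this analysis missing a real timing effect despite sound pathology scoring, the step I would revisit is reducing each schedule to one median. A patient labelled early may have had several late infusions, and neither blinding nor adjustment for age and stage would reveal that.

How much mixing would there be? Standard deviations of 94 and 67 minutes sit within a 520-minute treatment window. Assuming roughly normal scatter, someone centred two hours from the cutoff would receive about 10% of epirubicin–cyclophosphamide doses and 4% of paclitaxel doses on the other side. Patients near the cutoff would cross more often, so I expect some dilution, particularly if appointments cluster there. But shrinking a true odds ratio of 2 to 1.1 would mean losing roughly 85% of the effect on the log scale. The groups would need almost indistinguishable schedules, whereas classification by the median ensures that at least half of each patient's infusions fall on the assigned side. I think the median is a reasonable summary here.

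The larger limit is already visible in the interval, whose width is about what I would expect from 94 patients and a binary outcome.

I would conclude that there is no evidence of an association between earlier versus later daytime infusion and pathological complete response for either regimen. The data remain compatible with half to two and a half times the odds, so they neither establish equivalence nor exclude a clinically important effect. They give no reason to change scheduling.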